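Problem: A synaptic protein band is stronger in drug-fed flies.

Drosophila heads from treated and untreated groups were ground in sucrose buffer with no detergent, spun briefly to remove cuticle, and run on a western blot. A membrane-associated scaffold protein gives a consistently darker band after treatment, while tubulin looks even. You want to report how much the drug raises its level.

Blot heads boiled directly in SDS sample buffer, without clearing, before reporting an increase. The cuticle spin also removes membranes, so a drug that releases the scaffold from them darkens the supernatant band without adding any protein. Tubulin cannot correct for this.

Repeat your usual preparation too, resuspending each pellet to its supernatant's volume. Boil both fractions in sample buffer, load equal volumes, and calculate the pelleted share as pellet signal divided by pellet plus supernatant signal. A smaller share with an unchanged total indicates redistribution. Only a higher uncleared total supports increased abundance.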